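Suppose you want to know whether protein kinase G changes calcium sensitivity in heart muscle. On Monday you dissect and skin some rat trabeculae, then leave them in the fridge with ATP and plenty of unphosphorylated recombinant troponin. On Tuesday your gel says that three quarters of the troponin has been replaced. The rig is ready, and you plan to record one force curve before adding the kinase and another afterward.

Before that first curve, wash out ATP and EGTA and give the muscle lambda phosphatase, 3,000 units/mL with 1 mM MnCl₂, for an hour at room temperature. Wash, then measure straight away. Why bother? Skinned muscle keeps some kinases, and they probably work on your new troponin all night, even cold and without added cAMP. By Tuesday, troponin I can average nearly one phosphate per molecule, enough to mask your effect. Dephosphorylate on Monday and the phosphate can return. The evidence here is slim, so confirm your baseline on a Phos-tag blot.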